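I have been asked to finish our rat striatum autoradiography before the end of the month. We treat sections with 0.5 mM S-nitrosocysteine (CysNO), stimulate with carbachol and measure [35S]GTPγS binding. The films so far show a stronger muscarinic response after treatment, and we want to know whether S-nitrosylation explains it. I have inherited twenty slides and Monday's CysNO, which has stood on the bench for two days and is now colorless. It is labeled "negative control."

That label is an assumption. The lost color tells me the donor has gone, but I know nothing about what replaced it. CysNO aged in light and air can nearly abolish receptor-stimulated binding, so comparing fresh with old could greatly inflate my enhancement. The evidence is qualitative and the responsible species is unknown, so I need to test this tube.

I will make it a separate treatment beside untreated, pH-matched vehicle and fresh CysNO sections. I will include several receptors, among them adenosine A1, which fresh donor barely affects. If the old stock suppresses them all, it is disqualified.

Fresh donor can raise basal binding, so each treatment gets its own basal sections. Percent of control will be 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).

For mechanism, I will add 1 mM dithiothreitol during labeling, which should erase the fresh-donor effect. I will also compare fresh S-nitrosoglutathione, nitroprusside and 8-bromo-cGMP. A reversible effect confined to S-nitrosothiols would support S-nitrosylation, although S-thiolation would remain possible.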